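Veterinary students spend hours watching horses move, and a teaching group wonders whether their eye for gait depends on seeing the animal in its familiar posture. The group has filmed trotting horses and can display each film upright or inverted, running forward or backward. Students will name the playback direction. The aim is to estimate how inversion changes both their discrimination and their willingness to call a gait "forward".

Show the two orientations in separate blocks, with half the students taking each order, and randomize equally frequent playback directions inside each block. A simple model shows why.

Suppose a film yields normally distributed evidence with unit variance and mean +d′/2 when forward or −d′/2 when backward. The student says "forward" when evidence exceeds c. The resulting "forward" rates, H and F respectively, satisfy z(H) = d′/2 − c and z(F) = −d′/2 − c, where z is the inverse cumulative normal. Hence d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.

Now shuffle orientations together. If upright horses look normal beside inverted ones, they gain extra "forward" evidence, b, in both playback directions. This cancels from d′ but lowers the measured criterion to c − b. More trials cannot separate b from a real criterion difference. Likewise, any extra switching delay on inverted trials is counted as processing time.

Blocking removes the trial-to-trial contrast and the switches, while leaving sensitivity differences measurable. Counterbalancing spreads practice evenly.

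This model is a hypothesis drawn from faces and is untested with horses. Check it by randomly assigning students to equally long shuffled or blocked sessions and comparing their orientation effects.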